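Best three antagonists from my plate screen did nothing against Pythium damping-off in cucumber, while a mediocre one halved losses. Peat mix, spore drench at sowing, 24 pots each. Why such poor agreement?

Poor agreement is common, because plates reward antibiosis and fast growth on rich agar. The likeliest explanations are these:

1. Your plate winners establish poorly on seeds or in peat. Compare all four by dilution plating from seeds and roots on days 2 and 7.
2. They act too late, since Pythium can infect seeds within hours. Try coating seeds or inoculating the mix a week early.
3. Viable doses differed. Check germination and standardize, starting around a million spores per gram of mix.

The mediocre isolate may compete for seed exudates or induce resistance, which plates miss. Repeat its result first, since 24 pots can give noisy estimates, with Pythium-only, uninoculated and fungicide controls. If it holds, pursue that isolate and screen future candidates directly on seedlings.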